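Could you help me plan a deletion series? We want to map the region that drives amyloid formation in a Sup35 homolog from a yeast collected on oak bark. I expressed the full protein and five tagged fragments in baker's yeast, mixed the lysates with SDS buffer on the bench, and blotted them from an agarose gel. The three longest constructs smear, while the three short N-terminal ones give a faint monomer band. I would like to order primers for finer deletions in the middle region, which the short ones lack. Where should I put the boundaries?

Hold the primer order until you have seen boiled samples, because your short fragments are not yet negatives. Amyloid from an unfamiliar prion domain sometimes stays out of the gel until it is boiled, leaving only monomer visible. You could end up mapping a region that helps polymers enter agarose while discarding the one that forms them.

1. Make fresh lysates of all six constructs, since fragments of one protein can behave differently. Include a soluble control and a known heat-sensitive amyloid. Spin at just 1,600 g for 10 minutes to keep large assemblies.
2. Bring each to 1% SDS and 50 mM DTT in Tris-acetate-EDTA with glycerol, then divide it in two.
3. Give one half about 7 minutes in boiling water and leave the other on the bench. Keep both, as heat wipes out the signal from ordinary amyloid.
4. Load the halves next to each other on 1.8% agarose containing 0.1% SDS, and blot the wells too.
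5. Verify that the amyloid control collapsed when boiled. Otherwise, repeat the heating.
6. Count a polymer smear in either half as evidence of amyloid. It may vanish with heat, persist, or appear only after heat. Do not require collapse to monomer.
7. Treat monomer alone in both halves as negative for that strain and expression level. If nothing migrates, investigate expression, spin losses and transfer.
8. Back up positives in cells by looking for assemblies that stain with thioflavin T and survive 10 minutes in 10% 1,6-hexanediol with a permeabilizing agent. SDS resistance alone does not establish structure.

Then place your deletions within the shortest supported positive. If an N-terminal fragment smears after boiling, the middle region is dispensable for polymer formation. If all three remain monomeric, your present plan is reasonable.

Evidence for heat-dependent entry is thin and its frequency is unknown, but this one gel will test it for your constructs.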